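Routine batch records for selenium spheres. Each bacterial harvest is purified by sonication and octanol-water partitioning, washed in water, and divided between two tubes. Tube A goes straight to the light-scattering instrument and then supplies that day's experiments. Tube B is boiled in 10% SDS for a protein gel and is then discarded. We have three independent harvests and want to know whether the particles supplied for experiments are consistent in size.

Extra care is needed when the particles being sized or used have been through detergent. Triton X-100 can aggregate them more than boiling SDS while removing less of their lipid-rich cap, and SDS has inconsistent effects on diameter. Results are not uniform between laboratories, so such samples need their own checks of both composition and aggregation.

Here the sample is divided before SDS is added, and only tube A is sized and used. Ordinary sizing therefore answers the question.

1. Mix tube A gently and dilute a portion in filtered water. Use a similar concentration for every harvest, within the instrument's working range, because overly concentrated samples distort the reading.
2. Load a clean cuvette and check for bubbles. Dust and bubbles scatter strongly and can resemble large particles.
3. Let the sample reach the set temperature, and select the matching viscosity for water. The instrument needs both values to convert diffusion into diameter.
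4. Record diameter and polydispersity three times, so that a disturbed reading stands out. Measure zeta potential in a suitable cell if the batch record requires it.
5. Review the distribution and the instrument's quality report. Accept narrow, repeatable distributions. If one is very broad, examine several electron microscopy fields, because its average diameter is unreliable.
6. Average the readings within each harvest, then report the mean and standard deviation of the three harvest averages. Repeated readings describe measurement precision, whereas separate harvests describe production consistency.
7. Compare each harvest with the laboratory's acceptance range and release those that pass. Label the value as the hydrodynamic diameter of untreated particles in water, so that users know what was measured.

File the gel from tube B with the record. No detergent comparison or cap-loss calculation is needed to interpret tube A.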